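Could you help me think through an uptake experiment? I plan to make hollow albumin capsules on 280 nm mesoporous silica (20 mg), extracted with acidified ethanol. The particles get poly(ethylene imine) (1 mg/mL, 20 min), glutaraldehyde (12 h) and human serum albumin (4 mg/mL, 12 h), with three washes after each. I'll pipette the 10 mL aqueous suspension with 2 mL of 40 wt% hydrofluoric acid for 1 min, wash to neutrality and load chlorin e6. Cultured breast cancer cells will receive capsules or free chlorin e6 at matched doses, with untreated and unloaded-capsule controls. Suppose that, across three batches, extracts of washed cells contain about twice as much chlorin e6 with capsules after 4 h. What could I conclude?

Following the material from the start, the first thing that could be left behind is silica, since a minute sounds brief for an etch. However, 20 mg is about 0.33 mmol, consuming roughly 2 mmol of HF, and you supply about 45 mmol at nearly 4 M. The pore walls are only nanometres thick, and a hydrated, cross-linked protein coat is little barrier to such a small molecule. Substantial surviving cores are therefore unlikely. That step does need plasticware and your full HF precautions.

Next, chlorin e6 can associate with both albumin and poly(ethylene imine), while some stays in the loading supernatant. Provided your matched doses refer to drug actually retained, that loss is accounted for. In the medium, some may transfer from capsules to serum proteins, which also bind the free drug. Such leakage would tend to make the two treatments more alike, so it would not readily explain your difference.

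Finally, washing removes suspended material, but extraction collects drug both inside cells and stuck to them. Exposed poly(ethylene imine) could encourage sticking. To erase the advantage, about half of the capsule signal would have to be external. Some will be, but albumin and the anionic drug offset the positive charge, and four hours at 37°C allows substantial endocytosis of particles this size. Any drug left in the cross-linked shells during extraction would make you underestimate the advantage.

You could conclude that the capsules reproducibly deliver about twice as much cell-associated chlorin e6 as the free drug at four hours in your medium, for equal amounts of cells. Greater uptake is the likeliest explanation, and confocal sections with a membrane marker would show how much is internal. The comparison does not by itself credit hollowness, softness or albumin receptors, and better photodynamic killing would need its own light and dark viability test.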